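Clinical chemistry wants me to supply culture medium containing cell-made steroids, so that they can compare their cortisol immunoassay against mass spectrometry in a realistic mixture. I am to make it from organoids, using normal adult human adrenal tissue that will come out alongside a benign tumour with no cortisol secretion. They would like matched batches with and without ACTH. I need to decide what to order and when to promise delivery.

My volume depends on how many secreting cells I can propagate. That rules out our standard Matrigel, since these adult cortical cells turn adherent in it and are largely lost on splitting. Suspended without matrix, they make organoids that passage and release extra cortisol under ACTH. I will therefore order Pluronic F-127, coat 24-well plates at 1.6% in PBS for two hours at room temperature, rinse twice with PBS, and add 30,000 cells per well. Rapid growth lasts only about three passages, so I will promise both batches from floating cultures at passage three.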